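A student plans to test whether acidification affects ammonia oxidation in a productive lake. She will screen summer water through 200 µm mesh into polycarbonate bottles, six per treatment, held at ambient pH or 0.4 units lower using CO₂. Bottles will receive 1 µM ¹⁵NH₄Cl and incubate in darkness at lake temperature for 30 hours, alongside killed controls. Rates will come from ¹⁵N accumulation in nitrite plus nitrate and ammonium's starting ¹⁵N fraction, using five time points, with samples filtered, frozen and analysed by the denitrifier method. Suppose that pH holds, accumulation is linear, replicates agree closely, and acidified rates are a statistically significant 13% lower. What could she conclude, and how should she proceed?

Let's put the 13% beside the other things moving in these bottles. Lowering pH by 0.4 units cuts free ammonia by roughly 60%, so slower oxidation is plausible. Oxygen should last, since respiration of roughly 1 µM per hour removes 30 µM from about 250. The spike may raise rates above natural levels, but both treatments receive it equally.

The ammonium pool is more troublesome. In productive summer water, we might have only 1 to 2 µM including the tracer. Bacteria and small grazers pass the mesh and could regenerate roughly 0.02 to 0.1 µM per hour, adding 0.6 to 3 µM of mostly unlabelled ammonium while uptake removes label. The ¹⁵N fraction could therefore fall substantially, although her calculation holds it constant. If acidification alters regeneration or uptake, identical oxidation rates could yield different amounts of labelled product. Killed controls regenerate nothing, and close replicates would share the bias.

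Does linearity rescue us? It argues against exhaustion or severe dilution. But suppose the labelled fraction drifts down by an extra quarter over 30 hours in the acidified bottles. Its average is then about 13% lower, while the accumulation curve's midpoint departs from a straight line by only about 4% of the final signal. Five points could easily look linear. We do not know that pH shifts recycling in this direction, but a modest shift could explain the whole effect.

She can conclude that acidification reduced tracer transfer into nitrite plus nitrate, but I am fairly confident that calling this a 13% inhibition of oxidation risks overreading it. She should make one addition: measure ammonium concentration and its ¹⁵N fraction at every time point, using spare frozen filtrate or a repeat incubation, and recalculate rates with the changing fraction. If the difference persists, slower oxidation is well supported.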